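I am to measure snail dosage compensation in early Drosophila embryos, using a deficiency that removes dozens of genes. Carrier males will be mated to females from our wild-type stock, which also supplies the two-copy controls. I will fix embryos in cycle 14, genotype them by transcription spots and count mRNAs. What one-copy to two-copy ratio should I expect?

I am removing far more than the thing I care about, which invites crediting several effects to one loss. A frameshift in a yeast retrotransposon's integrase does this, abolishing the protein's separate help with recombination along with its catalysis.

With a deficiency, my concern would be the egg. Carrier mothers can lift zygotic snail expression, probably because other deleted genes affect oogenesis, and partial compensation then appears complete. But that requires a mother with the deficiency. Mine enters through sperm, and both groups develop in eggs from the same kind of female, so maternal genotype cannot separate them.

Without compensation I would get 0.5. Snail is known to compensate partly, so I expect roughly three quarters, although the evidence for that size is limited. I will run the cross as written, bootstrap embryos for an interval on the ratio R, and report 2R − 1 as the fraction recovered.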